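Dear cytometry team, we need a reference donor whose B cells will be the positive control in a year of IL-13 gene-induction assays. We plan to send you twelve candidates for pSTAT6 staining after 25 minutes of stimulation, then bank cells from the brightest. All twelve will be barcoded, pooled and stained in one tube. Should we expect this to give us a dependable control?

Dear colleague, the usual worry would be uneven staining between samples, but your single pooled tube takes care of that. My concern is that you would select on the first step of a response and then rely on a much later one. Anything that breaks in between is invisible to the screen, so candidates can look better than they are. Parasitologists meet this when they count motionless flukes as killed, although paralysed flukes can stay alive for days.

Your equivalent of the motionless fluke is a pSTAT6-bright cell, which has yet to show that it can switch on genes. A shortened form of IL-13Rα1, more abundant in some people than others, allows STAT6 phosphorylation while inhibiting the later response. The donor data are too sparse to give odds, but you could bank a year's supply of a control that barely responds, and then reject perfectly good assay runs.

Please select on downstream induction instead. Split each candidate's negatively selected B cells between plain medium and 20 ng/mL IL-13, and bring us both cultures after 24 hours. We will stain for viability, CD19 and CD23, and subtract the untreated CD23-positive percentage from the treated one. We can run pSTAT6 on a separate aliquot to help interpret weak results. Bank the donor with the largest CD23 increase, once a second vial has confirmed it.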